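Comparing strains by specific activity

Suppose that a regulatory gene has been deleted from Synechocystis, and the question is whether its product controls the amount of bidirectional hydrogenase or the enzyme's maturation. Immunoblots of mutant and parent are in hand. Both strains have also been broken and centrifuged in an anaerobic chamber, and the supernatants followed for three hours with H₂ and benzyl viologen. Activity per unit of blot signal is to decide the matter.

Measure activity again before forming this ratio. Even without air exposure, untreated supernatant can stall early and show only about half the attainable rate, mimicking defective maturation. Desalt each extract anoxically, measure its protein, and dilute to 0.5 mg/mL with fresh reduced glutathione at a final 2.5 mM. Desalting raises the rate, and the thiol helps sustain it. Use the steepest blank-corrected 30-minute slope for the ratio. The evidence is limited and preparations vary, so compare untreated, desalted, and fully treated portions of each strain instead of applying a correction factor.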